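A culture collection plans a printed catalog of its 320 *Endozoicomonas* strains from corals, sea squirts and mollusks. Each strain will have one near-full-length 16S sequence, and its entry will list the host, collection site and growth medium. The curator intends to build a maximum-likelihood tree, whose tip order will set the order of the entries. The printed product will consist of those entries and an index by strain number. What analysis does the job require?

**1. What is the usual approach, and where is it weak?**

The usual approach is to align the sequences and infer one tree, and its flaw is that the tree looks more certain than it is. With hundreds of *Endozoicomonas* 16S sequences, likelihood, parsimony and Bayesian trees disagree pairwise on about two-thirds of their splits. The cause is unknown. This matters when someone claims that a clade belongs to one host group. For that claim, you would keep the dominant 16S copy type as a precaution of unproven benefit, build all three trees and take their strict consensus. You would then accept only surviving clades drawn from that host group alone, across several species and sites.

**2. Does that weakness affect the catalog?**

It does not, because the tree only sets the order of the entries. No clade is named, and no conclusion rests on any split. Another method would move some strains to other pages, but every host, site and medium would remain correct, and the index would still lead to each strain. The same holds if a strain's sequence happens to be a divergent copy, since at worst its entry gets different neighbors. Filtering by copy type would drop strains that the catalog must list, and a largely unresolved consensus would give little help in ordering them.

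**3. What should the curator do?**

The curator should first check that every sequence carries the correct strain number, then align all 320, for example with MAFFT. Next comes a single likelihood tree, for which GTR with gamma rates is suitable. It can be rooted with *Hahella* and *Zooshikella*, which are then left off the list. The curator should export the tip order, confirm that each strain appears exactly once, sort the entries and generate the index. One tree is enough, and the catalog should go ahead as planned.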